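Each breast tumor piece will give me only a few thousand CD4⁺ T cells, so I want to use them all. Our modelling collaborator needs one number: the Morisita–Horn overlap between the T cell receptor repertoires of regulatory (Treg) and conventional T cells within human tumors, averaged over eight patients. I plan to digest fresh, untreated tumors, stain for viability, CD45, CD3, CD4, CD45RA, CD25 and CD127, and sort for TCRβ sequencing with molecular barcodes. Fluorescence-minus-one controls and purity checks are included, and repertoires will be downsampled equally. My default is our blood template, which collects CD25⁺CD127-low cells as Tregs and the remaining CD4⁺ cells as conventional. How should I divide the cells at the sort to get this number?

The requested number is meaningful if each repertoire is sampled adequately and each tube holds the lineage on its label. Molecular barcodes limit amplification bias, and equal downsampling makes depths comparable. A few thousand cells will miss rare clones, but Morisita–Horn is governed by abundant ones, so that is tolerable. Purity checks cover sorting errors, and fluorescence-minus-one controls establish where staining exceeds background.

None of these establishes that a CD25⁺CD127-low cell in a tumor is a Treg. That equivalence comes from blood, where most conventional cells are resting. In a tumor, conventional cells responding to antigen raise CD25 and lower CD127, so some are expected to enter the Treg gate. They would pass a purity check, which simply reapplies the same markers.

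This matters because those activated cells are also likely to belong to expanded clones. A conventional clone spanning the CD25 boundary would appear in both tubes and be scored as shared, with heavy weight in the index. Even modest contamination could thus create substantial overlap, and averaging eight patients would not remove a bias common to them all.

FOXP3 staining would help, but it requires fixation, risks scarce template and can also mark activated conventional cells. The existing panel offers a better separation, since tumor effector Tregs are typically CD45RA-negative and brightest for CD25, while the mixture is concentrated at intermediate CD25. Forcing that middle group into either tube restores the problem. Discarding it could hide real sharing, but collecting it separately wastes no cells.

The conventional tube needs the same scrutiny, particularly over whether CD127 is enough to call a CD25⁺ cell conventional. That rule also comes from blood. If tumor cells with a regulatory programme can retain CD127, the template would put them opposite their clonal relatives in the Treg tube, and sharing between two Treg-like populations would be scored as sharing between lineages.

The markers alone cannot reveal whether this occurs, so here the decision rests on what has been found experimentally in breast tumors. Their CD25⁺CD127⁺ cells can resemble activated Tregs and carry many of the same expanded clones. The evidence is thin, and the idea that they are converting into Tregs remains a suggestion, but it is enough to keep them out of the conventional pool.

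I would sort live CD45⁺CD3⁺CD4⁺ cells four ways, using the same rules for every patient. Collect CD45RA⁻CD25-high CD127-low cells as Tregs, only CD25-negative cells as conventional, CD25⁺CD127⁺ cells in their own tube, and the remaining CD25⁺CD127-low cells in a fourth. Give the modeller the mean of the eight overlaps between the first two tubes, with those definitions attached. Sequencing the double-positive tube separately will show whether it shares Treg clones and how much pooling would have changed the number.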